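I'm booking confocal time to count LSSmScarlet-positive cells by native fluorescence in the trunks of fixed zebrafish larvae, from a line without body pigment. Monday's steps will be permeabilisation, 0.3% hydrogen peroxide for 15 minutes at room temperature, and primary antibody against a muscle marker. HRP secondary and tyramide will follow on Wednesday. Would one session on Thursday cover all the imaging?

Pigment often hides cells in larvae, but your line avoids that.

Your timetable, though, puts the only observation after a reactive treatment serving another stain. Anything such a treatment destroys goes unrecorded, however carefully you image later.

Monday's peroxide could therefore leave you undercounting on Thursday, with dim cells vanishing first. The extent in whole larvae is unknown, but you are using a susceptible protein.

Even this mild block can wipe out LSSmScarlet fluorescence, so plan without it, preferably using a far-red conjugated secondary. Book two pilot sessions, one before staining and one after, to compare the same cells at identical settings alongside buffer-only larvae. If intensity and cell counts hold, the main batch needs only a final session. Should you prove to need both tyramide and the block, record the red cells before any peroxide, keep the larvae individually identified, and register those stacks to Thursday's.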